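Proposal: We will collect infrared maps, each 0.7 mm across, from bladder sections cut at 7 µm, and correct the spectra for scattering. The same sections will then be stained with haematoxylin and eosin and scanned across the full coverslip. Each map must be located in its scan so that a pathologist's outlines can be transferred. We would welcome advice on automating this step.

Review: Any automatic search will rank regions that differ in how much edge they contain. Where a score responds to an incidental property like this, candidates rich in it look better than they are. Short peptides digested by proteasomes, for instance, overstate how much of the product repertoire is spliced in whole proteins, probably because they have proportionally more ends, whose fragments feed splicing.

The natural choice here, mutual information (MI) between clustered images, has such a weakness. It rewards any consistent pairing, including tissue with glass. Blank glass scores zero, but windows straddling the section's border can beat the correct one, even if glass has its own class. Your spectra would then inherit the wrong diagnoses.

Please specify restricted mutual information, which discourages tissue–background pairings without dictating which tissue clusters correspond. Identify infrared background from integrated absorbance before scattering correction, which makes empty pixels seem to absorb. In the scan, subtract the glass colour in optical density space and mark near-white pixels. At matched pixel size, form eight spectral and ten stain clusters from the remainder. Maximize MI + m·log(1−α) + b·log(1 + αm/b), starting at α = 0.25, where b is the fraction of pixels empty in both images and m the fraction empty in just one. Require small m and aligned internal structures before transferring outlines.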